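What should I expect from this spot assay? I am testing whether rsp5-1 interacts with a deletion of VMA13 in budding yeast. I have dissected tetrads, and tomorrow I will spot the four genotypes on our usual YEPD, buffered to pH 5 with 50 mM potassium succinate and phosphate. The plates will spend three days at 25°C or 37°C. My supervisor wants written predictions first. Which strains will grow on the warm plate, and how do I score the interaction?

A quick prediction would say that both rsp5-1 strains fail at 37°C because RSP5 is essential, and it would be wrong about the single mutant. Your pH 5 medium suppresses rsp5-1. Expect wild type, vma13Δ and rsp5-1 alone to grow at 37°C, and the double mutant to grow very poorly. The phosphatase allele glc7-12 is suppressed too, so a gene needs no obvious link to pH for this to happen.

Here is how I would run it.

1. Spot rsp5-1 and wild type on buffered and unbuffered YEPD at both temperatures. If the mutant grows at 37°C only with buffer, you have suppression. If it grows on both media at 37°C, check the strain and the incubator.
2. Put all four genotypes together on each pH 5 plate, using independent spores isolated at 25°C. Verify that the vma13Δ strains grow poorly at pH 7.5.
3. Express each strain's growth as a fraction of wild type on that plate, and multiply the two single mutant values. If these were 0.7 and 0.6, for example, independence would predict about 0.4. A double mutant well below the product shows a negative interaction. Suppression works in your favor, since a single mutant that could not grow would conceal any added defect.
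4. If you want to claim anything about Rsp5 activity, assay it separately, shifting vma13Δ alone alongside the double mutant. Forming colonies does not mean that every function of the ligase is restored.

Write down "clear growth" for rsp5-1, without promising colonies as large as wild type. The evidence is qualitative and limited to two alleles, so let step 1 settle it for your background. The mechanism is unknown, and potassium or osmotic effects could matter as much as acidity. If you need to know, vary the pH while holding salt concentration constant.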